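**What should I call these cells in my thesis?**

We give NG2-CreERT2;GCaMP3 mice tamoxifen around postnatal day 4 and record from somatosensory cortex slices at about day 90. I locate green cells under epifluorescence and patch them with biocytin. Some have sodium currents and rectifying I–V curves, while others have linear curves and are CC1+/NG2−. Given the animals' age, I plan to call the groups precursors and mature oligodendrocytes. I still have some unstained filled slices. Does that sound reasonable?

**Best answer**

Native GCaMP3 fluorescence falls as oligodendrocytes mature in this line, so the cells you can see are weighted toward earlier stages. Your linear group is most likely differentiating and negative for myelin basic protein (MBP). Even at day 90, you could be missing nearly all the myelinating cells. Labeled precursors keep producing new oligodendrocytes in adults, and these become linear and CC1+/NG2− before they form sheaths.

Here is how to settle it.

1. Keep filling with biocytin, and add MBP to your CC1 and NG2 staining. Divide the markers among cells if you run out of channels.
2. Help the antibodies through the slice, for instance with 1% Triton and four nights in primary. Trust an MBP-negative cell only when myelin beside it is stained at that depth.
3. Examine the branches in confocal planes spaced about 0.3 µm apart. A flattened stack can lay another cell's myelin over your fill.
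4. Call NG2+/CC1− cells with rectification and sodium currents precursors. Call linear, CC1+/NG2− cells with ramified, MBP-negative branches premyelinating. Reserve "myelinating" for fills that run into MBP+ sheaths, which settle the matter however you found the cell.
5. Wherever you lack MBP or sheath evidence, write "differentiating (putatively premyelinating) oligodendrocytes" and say that targeting relied on live fluorescence.

The fading has only been described qualitatively, its mechanism is unknown, and it should not be assumed for other reporters. You can test it by amplifying fixed sections with anti-GFP and comparing the stages there with those you patched. If myelinating cells show up only with amplification, that supports a selection effect.

Finally, don't conclude that your tissue lacks myelinating cells because your recordings do. If your thesis needs them, switch to a reporter verified to remain bright at that stage.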